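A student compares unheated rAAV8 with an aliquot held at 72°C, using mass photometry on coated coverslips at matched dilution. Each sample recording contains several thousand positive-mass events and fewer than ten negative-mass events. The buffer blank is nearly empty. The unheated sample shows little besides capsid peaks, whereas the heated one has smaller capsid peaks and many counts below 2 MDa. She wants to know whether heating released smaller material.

**How do low-mass counts arise?** Small species produce them on landing. Capsids repeatedly binding and unbinding, as on bare glass, can also produce a background that blanks miss and that extends to negative masses.

**Is that background present here?** No. Unbinding registers as negative mass, and both recordings have almost no such events. The capsids stay where they land.

**What should she conclude?** She can compare low-mass counts per recording with the control and blank as usual, and report that heating released smaller material. Nuclease would show whether it includes DNA.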